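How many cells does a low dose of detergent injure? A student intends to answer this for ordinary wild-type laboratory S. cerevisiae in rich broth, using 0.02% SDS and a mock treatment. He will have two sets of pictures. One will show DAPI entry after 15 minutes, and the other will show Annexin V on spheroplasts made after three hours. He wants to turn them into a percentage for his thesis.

Start with what produces each signal. In spheroplasts,

all Annexin V patches = patches at bud scars + patches elsewhere.

The first term is present without added stress, so the total overstates damage. Removing it requires a scar marker, and Calcofluor white shows scars as chitin rings. SDS adds to the second term, at sites that coincide with chitin spots. It follows that he must co-stain, remove only patches on rings, and keep those on spots.

DAPI staining requires enough dye to enter during the assay. Only about a tenth of cells stain, although most develop chitin spots by three hours. Adding 20 mM EGTA raises uptake to about three quarters. If EGTA blocks resealing, the lower figure misses wounds. If it makes SDS harsher, the higher figure includes extra ones. Either is possible, so neither figure is an exact wounding rate.

He should show uptake with no addition, SDS, EGTA and both as supporting evidence. His main result should be the percentage of cells with Annexin V outside rings, in treated versus mock cultures.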